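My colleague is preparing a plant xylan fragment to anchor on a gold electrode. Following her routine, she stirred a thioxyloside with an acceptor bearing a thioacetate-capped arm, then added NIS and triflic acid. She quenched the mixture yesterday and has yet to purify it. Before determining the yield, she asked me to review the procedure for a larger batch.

I advised against scaling up. Even a distant thioester may react with the promoter, so her flask could hold hardly any product, whether or not the acceptor spot disappeared. Swapping promoters while still premixing is unlikely to help.

She should change the order. She can activate the thioxyloside by itself at −78 °C with 3 equivalents of AgOTf and just 1.0 of p-toluenesulfenyl chloride, confirm its consumption by TLC, then introduce 0.9 equivalent of acceptor and warm to −20 °C. Generality is uncertain, so a small batch should first pass mass and NMR checks.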